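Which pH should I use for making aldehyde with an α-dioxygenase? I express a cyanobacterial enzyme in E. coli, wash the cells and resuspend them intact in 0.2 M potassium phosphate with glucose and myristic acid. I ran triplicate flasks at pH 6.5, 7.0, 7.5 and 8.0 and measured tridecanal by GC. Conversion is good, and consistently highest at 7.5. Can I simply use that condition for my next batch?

Best answer: Yes, use pH 7.5. Buffer choice becomes a worry with purified α-dioxygenases, which can lose much of their activity when directly exposed to phosphate or certain sulfonate buffers. For those, you would use acetate, Tris and glycine separately and compare buffers at the same pH. Your enzyme, however, is inside intact cells. These can convert fatty acids even in 0.2 M phosphate, probably because they control their internal phosphate level. Your flasks already tested the process you intend to run, so keep the buffer and report 7.5 as the best medium pH tested.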